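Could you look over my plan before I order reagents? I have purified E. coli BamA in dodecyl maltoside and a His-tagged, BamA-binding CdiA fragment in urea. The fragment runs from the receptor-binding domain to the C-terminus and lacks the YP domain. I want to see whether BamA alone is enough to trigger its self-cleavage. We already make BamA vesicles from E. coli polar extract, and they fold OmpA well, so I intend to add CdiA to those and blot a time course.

Make the vesicles from DMPC (14:0 PC) instead. OmpA folding reports on BamA's catalytic activity, whereas CdiA appears only to dock on BamA and then insert itself. Polar extract supports folding without detectable CdiA cleavage, so you could wrongly conclude that BamA is insufficient. Only saturated C10–C14 phosphatidylcholines are known to work, and DMPC works best.

Mix 40 µl of sonicated DMPC (20 mg/ml) with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. After five minutes on ice, add 8 ml of detergent-free buffer and chill for 30 minutes. Pellet at 250,000 × g for two hours, resuspend in 200 µl and sonicate briefly. Make empty liposomes alongside.

Incubate 2.5 µM reconstituted BamA with 1 µM freshly diluted CdiA at a steady 25 °C for four hours. Blot for an N-terminal tag and calculate cleaved/(cleaved + uncleaved). Expect upwards of two thirds to be cleaved with BamA and about a tenth without. A receptor-binding mutant should fall near that background, and a cleavage-site mutant should stay intact.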